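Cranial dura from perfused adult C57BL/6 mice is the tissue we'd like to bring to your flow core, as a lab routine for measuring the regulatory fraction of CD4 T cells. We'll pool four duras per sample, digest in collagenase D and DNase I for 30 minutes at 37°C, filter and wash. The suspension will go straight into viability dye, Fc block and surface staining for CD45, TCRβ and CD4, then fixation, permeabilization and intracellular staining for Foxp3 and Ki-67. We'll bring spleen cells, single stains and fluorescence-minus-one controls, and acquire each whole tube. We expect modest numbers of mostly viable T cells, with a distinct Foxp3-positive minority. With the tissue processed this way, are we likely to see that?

The expected result depends on recovering enough T cells, preserving their markers, and keeping the regulatory cells intact until fixation.

Numbers are limited but should suffice. If each dura yielded only 100 to 300 CD4 T cells, a pool would give 400 to 1,200, and an illustrative regulatory fraction of 10% would give 40 to 120 events. That is a visible cluster, with counting error of roughly one to one and a half percentage points. Acquiring whole tubes makes full use of the yield, and perfusion limits dilution by blood cells.

Marker loss would be a concern with dispase or trypsin, but collagenase D has low tryptic activity, and a 30-minute digest should leave CD45, TCRβ and CD4 resolvable. Foxp3 and Ki-67 are shielded inside the cell. The staining order is correct, and spleen cells will reveal a failure of nuclear permeabilization, while the other controls support compensation and gating.

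The least secure assumption is equal survival. Damaged tissue releases NAD, which can activate P2X7 through the enzyme ARTC2 on mouse T cells during warm incubation, and regulatory cells are particularly sensitive. The digest offers an opportunity for that, so some selective loss is possible. Its consequences would be greatest if the cells then had to survive culture or stimulation, or were identified by readily shed markers such as CD62L or CD27. Here they are washed, stained and fixed after one short warm step, and the gates use neither marker. Disappearance of the population, or death of most T cells, is therefore unlikely. The measured fraction will describe recovered cells, as with any digest, and may sit somewhat below the fraction in the intact tissue.

None of these risks overturns the expectation. You are likely to see modest numbers of mostly viable T cells with a distinct Foxp3-positive minority, and I recommend proceeding with the preparation as described.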